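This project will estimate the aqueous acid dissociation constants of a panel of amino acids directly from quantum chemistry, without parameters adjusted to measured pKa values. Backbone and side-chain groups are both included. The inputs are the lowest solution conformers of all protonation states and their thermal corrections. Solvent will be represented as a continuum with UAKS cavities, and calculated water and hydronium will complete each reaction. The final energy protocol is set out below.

Use D-PCM with `ICOMP=4` for every species, including the reference pair. This option compensates for solute density beyond the cavity. Without it, D-PCM forfeits its advantage of roughly half a unit to one unit over IEF-PCM, which tends to predict high.

In Gaussian 09, specify `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, placing `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES` in the PCM section. Retain this moderate basis and verify compensation in the output. Convert each proton-transfer free energy (kcal/mol, 298 K, 1 M) through pKa = ΔG/1.364 − 1.74. Because these settings lack independent validation, examine signed errors by group on known compounds.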